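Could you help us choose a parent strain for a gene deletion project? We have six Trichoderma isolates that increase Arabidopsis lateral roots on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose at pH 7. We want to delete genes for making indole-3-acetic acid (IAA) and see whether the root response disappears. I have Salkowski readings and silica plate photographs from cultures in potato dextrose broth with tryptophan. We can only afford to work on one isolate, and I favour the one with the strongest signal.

First find out which isolates make IAA in your plant medium. A strong producer in broth can yield no detectable IAA or auxin activity in dilute MS, even with excess tryptophan, and still stimulate roots there. Salkowski readings also include other indoles. Your ranking could therefore commit you to deleting a pathway that contributes little on your plates.

1. Grow every isolate, since close relatives differ, in both broth and your MS recipe without agar. After 48 hours, split each mycelium into fresh medium with or without 10 mM tryptophan for 48 hours more. Carry uninoculated controls throughout.

2. Bring 30 mL of filtrate to pH 3 and extract in darkness with 15 mL of ethyl acetate. Dry the extract and redissolve it in 50 µL. Process IAA-spiked medium to check recovery.

3. Load 5 µL on silica beside indole standards. Develop in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1), spray with van Urk and Salkowski reagents (1:3), and heat for seven minutes at 90°C.

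4. Score probable IAA only when position and colour both match and tryptophan strengthens the spot. Other metabolites can run at the same height.

5. Treat DR5::GUS auxin reporter seedlings with each extract for 24 hours, comparing leaf and root staining against solvent and IAA controls. Live fungus is no substitute, because it can suppress the reporter in primary root tips while increasing branching.

Choose an isolate whose MS extract passes both tests, ideally also showing IAA without supplementation, and confirm identity by mass spectrometry.

If only broth extracts pass, postpone the deletions and test for volatile effects on divided plates, controlling for carbon dioxide. These qualitative assays can miss trace or root-induced IAA, so examine actual co-cultures by mass spectrometry before abandoning the idea. Check any growth benefit in soil too, where it can reverse.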